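How well do you know your reference strain? Fly geneticists compare mutant mothers with the inbred stock they came from. But that stock's eggs can hatch poorly too, apparently arresting very early, and so a real mutant defect disappears in the comparison.

Wheat geneticists locate markers using lines that lack chromosome ends. One standard line keeps some supposedly deleted markers, possibly on another chromosome, and those get misplaced. In both fields, a trusted stock has an unlisted trait that ends up in the conclusion.

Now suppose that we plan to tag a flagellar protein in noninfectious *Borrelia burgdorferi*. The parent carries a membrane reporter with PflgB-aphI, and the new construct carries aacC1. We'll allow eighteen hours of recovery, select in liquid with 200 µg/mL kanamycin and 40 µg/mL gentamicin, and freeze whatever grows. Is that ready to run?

Notice what we're trusting. A dose established for ordinary cells is being applied to cells with a history. Our parent corresponds to the wheat line, and its growth to the band that shouldn't be there. We could fill the freezer with untransformed cultures and later decide that the tag doesn't work.

So it isn't ready, for a reason you have to learn about this cassette. PflgB-aphI can move the minimum inhibitory concentration of gentamicin from 20 to 80 µg/mL. The enzyme may weakly inactivate gentamicin, but that explanation is untested. Leave the kanamycin alone and raise gentamicin to at least 80 µg/mL. Cells with aacC1 grow even at 640. Before you transform, run twofold dilutions on this very parent, watch for a week or so, and make sure that your chosen dose leaves the medium red with nothing swimming.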